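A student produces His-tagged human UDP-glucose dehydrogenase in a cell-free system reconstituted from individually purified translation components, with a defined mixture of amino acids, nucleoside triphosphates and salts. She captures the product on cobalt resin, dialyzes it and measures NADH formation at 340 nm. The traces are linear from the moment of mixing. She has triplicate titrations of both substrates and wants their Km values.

**Question 1. When can a routine preparation of this enzyme give misleading Km values?**

It can do so when the protein is expressed in E. coli cells. There it binds the metabolite UDP-4-keto-xylose, which persists through ordinary purification, creates a lag and raises apparent Km values. Such preparations need an on-column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, and a check that the nucleotide has gone.

**Question 2. Does that concern apply to her protein?**

It does not. Her enzyme was made from purified components, with no cells or crude extract to supply the metabolite. The immediately linear traces agree with this. A borate wash would have nothing to remove.

**Question 3. How should she obtain the constants?**

She should use the data she has. She converts initial slopes to rates with the NADH extinction coefficient of 6,220 per molar per centimeter, staying below 10% substrate consumption. With the other substrate saturating, she fits v = Vmax[S]^h/(K^h + [S]^h) and reports K and h with uncertainties. Mild negative cooperativity for NAD+ is normal for this enzyme.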